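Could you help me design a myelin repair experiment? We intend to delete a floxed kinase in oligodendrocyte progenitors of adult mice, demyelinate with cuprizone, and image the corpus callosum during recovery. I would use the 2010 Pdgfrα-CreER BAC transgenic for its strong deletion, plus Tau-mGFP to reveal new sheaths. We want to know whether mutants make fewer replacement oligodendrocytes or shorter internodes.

A quick reading could mistake a callosum full of GFP for extensive repair. This pairing gives widespread labeling without any lesion, and individual cells cannot be identified, although the driver is reportedly progenitor-specific with Rosa26-YFP. The cause is unknown. The effect is known from one adult C57BL/6 colony, so check your own mice and lesioned tissue.

Bring in the separate, less efficient Pdgfrα-CreERT2 line from 2008. Before breeding cohorts, stain a pilot for GFP and PDGFRα at day 7 and at your recovery endpoint. Require resolvable lineage cells, with almost no signal in same-genotype littermates given vehicle in place of tamoxifen.

Many progenitors will retain the kinase, which could make defective repair look normal. Measure deletion independently of GFP, and check that labeled progenitor fractions match between genotypes.

Confirm cell production in efficient-driver mice lacking Tau-mGFP. Give EdU, verify that nearly all progenitors take it up under your conditions, and compare EdU-positive, CC1-positive cell densities. Use those counts to judge cell replacement, and report internode lengths as findings under partial deletion.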